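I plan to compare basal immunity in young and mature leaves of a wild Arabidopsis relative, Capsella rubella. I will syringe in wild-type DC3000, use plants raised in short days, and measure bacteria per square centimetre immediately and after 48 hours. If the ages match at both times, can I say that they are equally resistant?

Best answer

People will ask whether small leaves take up less inoculum, but matching initial counts would settle that.

Think instead about your reporter, which meddles with what it reports. Such tools can shift a measurement while everything looks ordinary. In fly pupae, the actin label GMA-GFP changes cell migration speed, for unknown reasons, despite normal images. Your bacteria could be lowering the stronger leaves' defenses, making the ages seem alike.

In Arabidopsis, equal wild-type growth can conceal better growth of a coronatine-deficient mutant in young leaves. Coronatine probably does this by turning down salicylic acid defenses. The evidence is mixed between labs, so treat it as a possibility in Capsella.

Infiltrate an existing coronatine-deficient strain and its parent side by side, starting at OD600 0.0002. Take eight samples per age and strain in three experiments, and compare the two age gaps before claiming equal resistance.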